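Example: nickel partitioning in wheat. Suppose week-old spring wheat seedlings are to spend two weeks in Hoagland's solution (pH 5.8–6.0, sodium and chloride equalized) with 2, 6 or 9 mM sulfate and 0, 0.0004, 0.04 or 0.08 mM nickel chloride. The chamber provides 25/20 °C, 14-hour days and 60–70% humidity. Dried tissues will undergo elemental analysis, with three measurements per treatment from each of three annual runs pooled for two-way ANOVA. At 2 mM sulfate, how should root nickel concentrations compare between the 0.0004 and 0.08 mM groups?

We're comparing 0.4 with 80 µM nickel, a 200-fold difference in supply. Elemental analysis responds to all nickel in the dried root, whether inside cells, bound to walls or left in adhering solution.

Could carryover mimic accumulation? At 80 µM, the solution holds about 4.7 mg/L. If roots took up nothing but retained roughly 5 mL per gram of dry mass, we'd see about 25 mg/kg, and much less after rinsing. Two weeks of uptake and wall binding should comfortably exceed that. Wall-bound nickel still counts toward the root total, although we couldn't call it all intracellular.

Could pooling years hide the difference? Every run contains both treatments under the same controlled conditions, so a yearly shift moves both together. Even a twofold shift would add scatter without erasing a contrast this large, though run belongs in the model as a block.

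At 2 mM sulfate, we therefore expect far more nickel in the 0.08 mM roots, probably by tenfold or more. Roughly, we might see a few to a few tens of mg/kg at the low dose against hundreds at the high dose. The ratio needn't reach 200, because uptake and binding can saturate.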